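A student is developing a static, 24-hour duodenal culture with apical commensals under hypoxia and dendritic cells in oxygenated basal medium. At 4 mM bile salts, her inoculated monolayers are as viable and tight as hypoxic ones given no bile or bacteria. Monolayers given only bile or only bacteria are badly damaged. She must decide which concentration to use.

**1. Do the damaged controls disqualify 4 mM?**

No. Bile and commensals can offset each other's harm, so requiring each to be tolerated separately can reject a working culture.

**2. Which comparison decides the dose?**

She should compare complete cultures with untreated hypoxic ones, choosing the dose nearest the fasted 4 mM that preserves viability and permeability within replicate variation. Here, that is 4 mM.

**3. Can she halve it or switch donors without retesting?**

No. Less bile may permit overgrowth, and evidence across donors is lacking, so she must repeat the comparison.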